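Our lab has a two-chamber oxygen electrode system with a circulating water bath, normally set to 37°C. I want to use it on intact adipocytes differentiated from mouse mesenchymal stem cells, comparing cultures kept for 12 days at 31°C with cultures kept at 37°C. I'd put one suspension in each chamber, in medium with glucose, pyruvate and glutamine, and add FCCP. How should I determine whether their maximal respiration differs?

The detail that stands out is your bath setting, which rewarms the cool-grown cells just as you measure them. These adipocytes, adapted for 12 days and given 1 µM FCCP in your substrates without added fatty acids, have a higher maximum than controls at 31°C. At 37°C that advantage is hidden. Basal respiration is about 2.5-fold higher at both, so a warm run can look like unchanged capacity with shrunken reserve. Don't count on a different instrument to avoid this. How closely stirred suspensions follow the pattern is uncertain, and the following design will tell you.

1. Plan sessions at 31°C and 37°C, with fresh aliquots of both cultures in each. Calibrate the electrodes at each temperature, because oxygen solubility and electrode response change.
2. Load matched cell numbers, let the temperature settle, and record basal consumption. Swap the groups between chambers across replicates.
3. Add FCCP in small steps until the rate stops rising. Do this for each group at each temperature, since a fixed dose might cap the response.
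4. Add rotenone and antimycin, and subtract the remaining rate from your other readings. This non-mitochondrial consumption is greater in adapted cells at 31°C and would inflate their lead.
5. Compare the groups within each temperature. Basal divided by maximum coming out near one is a cue to look for a concealed difference. Remember too that the cool bath immediately lowers control respiration, possibly widening the gap.
6. For corroboration, measure mitochondrial DNA, ADP-stimulated respiration of isolated mitochondria, and NDUFB8, SDHB and UQCRC2 by immunoblot. A joint rise that matches the 31°C result supports greater capacity, without directly testing the concealment.

If adjusting FCCP reveals the gap at 37°C, use the adjusted dose. If both bath settings tell the same story, settle on one. If the groups separate only at 31°C, continue with both and give the chamber temperature with every maximum.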